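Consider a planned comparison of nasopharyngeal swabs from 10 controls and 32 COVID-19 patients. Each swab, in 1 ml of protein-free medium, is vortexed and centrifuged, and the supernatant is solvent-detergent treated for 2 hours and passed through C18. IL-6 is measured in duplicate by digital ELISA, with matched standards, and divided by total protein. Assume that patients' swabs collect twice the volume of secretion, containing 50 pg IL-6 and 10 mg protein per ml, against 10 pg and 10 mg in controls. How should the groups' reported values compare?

Patients' reported values should be about five times those of controls: 5 pg of IL-6 per mg of protein, against 1 pg per mg.

The larger secretion volume might seem to exaggerate the difference, but it raises IL-6 and total protein together. Suppose a control swab collects 0.05 ml. It carries 0.5 pg of IL-6 and 0.5 mg of protein, giving 1 pg per mg. A patient swab collecting 0.1 ml carries 5 pg and 1 mg, giving 5 pg per mg. The raw IL-6 readings would differ roughly tenfold, and dividing by protein removes the twofold contribution from sampling.

That correction works because both groups' secretions contain the same protein concentration and the medium adds no protein of its own. Both groups also undergo the same solvent-detergent and C18 steps, so proportional losses would leave their ratio unchanged, while matched standards account for effects on the assay signal. The normalised fivefold difference therefore reflects the real difference in IL-6 concentration in the secretions.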